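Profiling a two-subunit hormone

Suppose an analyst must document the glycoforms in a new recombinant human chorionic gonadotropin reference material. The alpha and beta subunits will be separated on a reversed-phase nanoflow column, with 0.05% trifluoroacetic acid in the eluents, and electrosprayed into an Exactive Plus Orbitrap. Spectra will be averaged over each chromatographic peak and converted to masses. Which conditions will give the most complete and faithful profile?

Trifluoroacetic acid (TFA) separates the subunits well but forms adducts with them. Each glycoform consequently appears as a parent with satellites at

m/z = parent m/z + n × 113.993/z,

where z is the charge and n is one, two or three.

The obvious remedies fall short. Lowering TFA to 0.025% improves signal without removing the satellites, and they survive an equal mixture with difluoroacetic acid (DFA). In-source collision-induced dissociation helps some glycoproteins but can fail for hCG even at maximum voltage. That failure is known on only one setup, and its cause is unknown.

All Ion Fragmentation (AIF) in the collision cell removes most of the adducts. At the minimum energy, 10 eV, abundant alpha glycoforms show roughly a tenfold lower adduct-to-parent ratio and a sixfold higher parent signal. It may act by knocking off the acid, although the visible adducts are too weak to account for the entire gain.

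To choose conditions, inject the same sample without dissociation, with in-source dissociation and with AIF, on an unchanged column and source. Tabulate parent intensity and the adduct-to-parent ratio for strong, medium and weak glycoforms. Then compare sialic acid distributions with the first run, because AIF is not known to preserve them. A shift towards fewer residues is the warning sign. The 291.095 Da spacing itself also occurs naturally.

Replacing TFA entirely with 0.05% DFA, with AIF on, makes adducts mostly undetectable. Relative to TFA without AIF, alpha signal rises roughly three- to tenfold and beta signal six- to twentyfold. More glycoforms are detected, although the subunits partly co-elute. At 0.1% DFA, separation returns but some weak forms disappear. Reselect charge states, which rise by about one, and seek residual adducts at n × 96.002/z.

If adducts are negligible and signal adequate, change nothing. Otherwise, adopt the most effective mode that preserves the profile, and move to 0.05% DFA only when adducts still interfere and resolution can be spared.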